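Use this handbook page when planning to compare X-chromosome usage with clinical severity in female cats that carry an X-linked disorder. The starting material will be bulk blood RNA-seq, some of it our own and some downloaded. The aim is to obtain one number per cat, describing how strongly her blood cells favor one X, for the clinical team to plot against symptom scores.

1. Analyze the two autosomes closest in length to the X alongside it, for every cat. Occasional public samples from dogs, rats and several livestock species have autosomal as well as X imbalance, so cats deserve a check. Looking only at the X would score such samples as skewed inactivation.

2. Keep thresholds identical so that the chromosomes are comparable. Correct mapping bias, demand ten reads per allele, take each gene's deepest SNP, and retain sites averaging 0.40–0.60 reference reads across cats.

3. Fold reference fractions as x = max(r, 1 − r), because phase is unknown. Fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood to at least ten SNPs, with μ in 0.5–1. Omit pseudoautosomal and escape regions, which dilute skew.

4. Set a sample aside when either autosome reaches 0.60, since X-inactivation cannot explain that. This is a working threshold, so revisit it, the depth and the calls if most cats fail.

5. Send the clinical team the remaining X estimates, marking those of 0.60 or higher as probably skewed.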